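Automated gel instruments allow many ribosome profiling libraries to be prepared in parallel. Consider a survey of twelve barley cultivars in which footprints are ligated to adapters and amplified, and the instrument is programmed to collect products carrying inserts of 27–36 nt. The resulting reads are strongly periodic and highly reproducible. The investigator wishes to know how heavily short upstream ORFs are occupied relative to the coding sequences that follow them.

Reset the instrument to collect inserts of about 20–38 nt. The narrower setting rejects footprints of roughly 21–25 nt, left by ribosomes with vacant A-sites even under cycloheximide. These are usually a minority, but they can be enriched near starts and, on one laboratory's evidence, at stops and in leaders. Excluding them probably understates short upstream ORFs, although the effect may be slight. Because laboratories obtain differing results, measure it locally: verify that the short reads are periodic, then compare the upstream-to-main ratio of reads per codon with and without them.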